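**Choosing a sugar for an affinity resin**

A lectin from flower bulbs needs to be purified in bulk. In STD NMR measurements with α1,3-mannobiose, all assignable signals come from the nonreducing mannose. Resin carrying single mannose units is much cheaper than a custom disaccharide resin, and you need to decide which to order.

Confirm that mannose works alone before buying. The second residue may appear silent, including at the linkage, while making essential contacts through hydroxyls or near unresolved protons. The frequency of this problem is not established.

Repeat the measurement on methyl α-mannoside, α1,6-mannobiose and the original disaccharide under the same conditions. If each responds, try a small batch of mannose resin. If only the original responds, favour the α1,3 disaccharide resin, since the lectin might run straight through the cheaper one. If both disaccharides respond but the mannoside fails, keep the second sugar too.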